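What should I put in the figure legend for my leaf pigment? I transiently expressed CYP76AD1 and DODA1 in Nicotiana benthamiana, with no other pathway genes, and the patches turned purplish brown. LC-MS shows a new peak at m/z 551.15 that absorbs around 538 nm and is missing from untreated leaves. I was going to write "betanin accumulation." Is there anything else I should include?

Hold off on that label, because your peak is more likely gomphrenin I. You added no glucosyltransferase, so a host enzyme chose where the sugar went, probably favoring betanidin's 6 position over the 5 position that gives betanin. Both isomers fit your mass and absorbance.

Run gomphrenin I from Gomphrena globosa flowers and betanin from beetroot on a C18 gradient that resolves them. Compare retention times, then add each to a separate aliquot of extract. The match gives one taller, unsplit peak. Support for gomphrenin I is still thin, so let this check decide your legend.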